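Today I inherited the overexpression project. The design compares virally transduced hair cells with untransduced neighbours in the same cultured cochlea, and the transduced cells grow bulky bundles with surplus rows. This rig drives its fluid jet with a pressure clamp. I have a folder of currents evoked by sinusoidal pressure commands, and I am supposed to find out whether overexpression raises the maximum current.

I can't trust those plateaus, because surplus rows may be understimulated, and more pressure could tear them apart before their channels open. I'll keep the oscillation at a level the bundle tolerates and play it twice, inserting a pressure step toward the tallest row. I'll increase just that step, watching for splitting, until the second response stops rising. Then I'll divide the second peak-to-peak current by the first in both groups. Ratios above one would suggest that the old recordings missed current. This is little tested, so I also need pairs without the step.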